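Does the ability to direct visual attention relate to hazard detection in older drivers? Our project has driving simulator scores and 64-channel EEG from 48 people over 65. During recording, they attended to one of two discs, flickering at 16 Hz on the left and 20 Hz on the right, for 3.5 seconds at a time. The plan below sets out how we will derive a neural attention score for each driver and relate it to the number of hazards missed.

A lateral flicker response can peak over the opposite hemisphere while its modulation by attention lies on the stimulus's own side. Scores taken from the strongest electrodes, even with conditions pooled, could thus be mostly noise and hide a relationship with driving. Since this displacement is not well established and contralateral gain also occurs, we will locate the modulation first.

After discarding 0.5 seconds and detrending, we will extract Fourier coefficients F and map evoked power, |mean(F)|², by disc and condition.

Leaving out one driver at a time, we will submit the others' attended-minus-unattended maps to a whole-scalp cluster-based permutation test. Contiguous paired t-values of one sign passing p < .05 will be totalled. Absolute totals must exceed the 97.5th percentile of the maxima from 2,000 random sign flips of entire maps, allowing for two discs.

Within the surviving clusters, we will average the omitted driver's amplitude, the square root of power, and calculate (attended − unattended)/(attended + unattended). This score, averaged across discs, will be correlated with missed hazards. We will display condition and difference maps, and report the score as undefined if no cluster survives.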